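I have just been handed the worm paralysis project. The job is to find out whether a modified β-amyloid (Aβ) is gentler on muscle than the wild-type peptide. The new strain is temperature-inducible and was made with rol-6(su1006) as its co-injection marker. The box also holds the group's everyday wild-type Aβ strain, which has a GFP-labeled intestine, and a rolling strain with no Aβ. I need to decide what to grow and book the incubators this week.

The usual move would be to run the new strain against the everyday control, but that changes the marker along with the peptide. My instinct says that rolling worms are already impaired and should stop sooner, making any delay more convincing. That instinct is backwards. Rollers paralyze later than intestinal GFP strains with the same construct, so I could see apparent protection from a modification that does nothing.

Would the rolling strain without Aβ cover me? It would not, because it has no Aub-induced paralysis whose timing I could compare. Here is what I need to do.

First, and above all, I will obtain or build a Roller strain expressing wild-type Aβ in the same temperature-sensitive smg-1 background. That is my reference.

Second, I will pilot the schedule by moving synchronized third-stage larvae from 16°C to 25°C and checking them every two hours, starting 12 to 18 hours later. If I include the GFP strain, it gets the early start.

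Third, I will score three populations per genotype, over 100 worms in total for each, on at least three occasions.

Fourth, I will graph the fraction not paralyzed and find the halfway time, T50. My answer for each run is T50(modified Roller) minus T50(wild-type Aβ Roller).

Fifth, I will blot samples taken about 24 hours after upshift, total the monomer and oligomer signals in each lane, and normalize to loading. Weak expression could fool me too.

I should remember that the Roller delay rests on a few strains from one laboratory and has no established cause. I can measure the gap between my two wild-type Aβ strains, but I won't use it to correct others. If I can get the modified construct with GFP, I will check that its effect points the same way against the GFP control.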